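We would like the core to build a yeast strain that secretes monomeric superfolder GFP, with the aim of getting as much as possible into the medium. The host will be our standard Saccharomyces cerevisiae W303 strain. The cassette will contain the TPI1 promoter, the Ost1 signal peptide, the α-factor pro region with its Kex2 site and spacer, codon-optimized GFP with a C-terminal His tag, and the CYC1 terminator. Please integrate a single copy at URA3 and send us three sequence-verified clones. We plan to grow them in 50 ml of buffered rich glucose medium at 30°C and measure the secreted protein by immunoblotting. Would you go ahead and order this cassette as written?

A GFP band in the medium is likely with this design. However, a band would appear whether most of the protein was secreted or only a small fraction, so the question is where yield could be lost.

Expression is an unlikely problem, because TPI1 is a strong promoter in glucose. A single copy limits output but is stable. GFP can fold in the cytosol before entering the ER when the native α-factor signal is used, but the Ost1 signal avoids this by directing cotranslational import. Monomeric superfolder GFP folds well in the ER, and the pro region promotes its exit.

Incomplete Kex2 cleavage would show as a larger species on the blot, while leftover spacer residues would hardly affect yield. Buffered rich medium limits acid damage and proteolysis. Lysis could mimic secretion, but should be minor in healthy cultures.

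That leaves sorting in the Golgi. The receptor Vps10 can recognize folded GFP and divert it to the vacuole, and standard W303 retains this receptor. Nothing in the cassette reliably prevents that, particularly once Kex2 has released GFP from the pro region. Three sequence-perfect clones could therefore give convincing bands while losing a substantial share of their product, and blots of medium alone would never reveal it. Since the aim is maximum yield, this risk matters, although its remedy lies in the host. Deleting VPS10 is simple, but also sends some vacuolar proteases into the medium, so the benefit needs a direct comparison.

The cassette should be ordered as written, with one addition to the request: integrate it into an isogenic vps10Δ strain as well, and compare intact secreted GFP at matched culture density. Secretion from both hosts is very likely. A higher yield from the deletion is probable, though its size is uncertain.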